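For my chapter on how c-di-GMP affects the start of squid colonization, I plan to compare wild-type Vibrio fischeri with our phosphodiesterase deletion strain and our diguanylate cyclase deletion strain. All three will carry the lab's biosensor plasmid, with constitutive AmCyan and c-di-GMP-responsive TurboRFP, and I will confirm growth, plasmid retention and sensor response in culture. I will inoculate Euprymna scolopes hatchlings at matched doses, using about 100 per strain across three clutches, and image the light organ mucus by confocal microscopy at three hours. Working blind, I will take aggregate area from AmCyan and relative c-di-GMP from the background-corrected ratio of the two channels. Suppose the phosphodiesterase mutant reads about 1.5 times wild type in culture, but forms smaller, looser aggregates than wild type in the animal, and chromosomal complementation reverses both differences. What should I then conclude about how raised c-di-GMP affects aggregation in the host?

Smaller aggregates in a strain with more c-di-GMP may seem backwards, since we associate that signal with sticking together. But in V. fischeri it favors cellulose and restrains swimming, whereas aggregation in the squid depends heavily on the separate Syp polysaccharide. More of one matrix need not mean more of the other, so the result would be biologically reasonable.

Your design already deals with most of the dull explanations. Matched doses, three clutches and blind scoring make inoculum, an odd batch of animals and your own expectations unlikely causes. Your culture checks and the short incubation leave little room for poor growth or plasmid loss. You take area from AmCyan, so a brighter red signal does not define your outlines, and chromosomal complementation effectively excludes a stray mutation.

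What else, though, changes with the deletion and changes back with complementation? The amount of TurboRFP does. Your sensor makes the strain with the most c-di-GMP produce the most foreign protein, so any side effect would fall hardest on the very mutant you are interpreting. Restoring the gene would relieve that load and give a convincing rescue either way. Cells can grow well and still adhere poorly, and a modest reading in culture sets no limit on induction in the squid.

The loose aggregates could therefore be caused by the measuring tool, and I would not yet say that raised c-di-GMP reduces aggregation. Repeat the comparison in separate animals, using wild type, both mutants and the complemented strain marked with constitutive GFP in place of the biosensor. If the defect remains, a biological explanation becomes worth pursuing. If it disappears or reverses, use the GFP morphology for your chapter and state that the sensor could not reliably measure this mutant in the host.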